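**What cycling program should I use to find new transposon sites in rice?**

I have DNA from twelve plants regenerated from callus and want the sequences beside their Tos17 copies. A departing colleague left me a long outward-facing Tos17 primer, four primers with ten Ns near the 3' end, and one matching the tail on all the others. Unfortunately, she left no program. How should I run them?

**Best answer**

Allow only one to three cycles annealing at 55–65°C, straight after twenty at 72°C, pairing the Tos17 primer with each N primer separately. Then dilute 25-fold and run about 26 tail-primer cycles at 70–72°C.

Expect the distinct bands to be real flanks. These need just one rare N-primer event, while junk needs two, which is probably why it stays scarce. An ordinary program with cool annealing throughout throws that advantage away.

The evidence comes only from maize, so run each primer alone as a control and sequence some clones.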